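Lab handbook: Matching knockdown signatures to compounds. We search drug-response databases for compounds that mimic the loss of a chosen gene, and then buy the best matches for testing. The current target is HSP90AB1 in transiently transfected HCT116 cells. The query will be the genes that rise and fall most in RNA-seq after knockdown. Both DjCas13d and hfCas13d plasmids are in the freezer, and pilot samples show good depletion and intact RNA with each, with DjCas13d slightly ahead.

1. Look up the target's abundance first. Treat the top 5% of transcripts, where HSP90AB1 normally falls, as risky, because abundant targets activate more Cas13d to cut bystander RNAs.

2. Build such signatures with hfCas13d, even at slightly lower knockdown. DjCas13d can add hundreds of spurious changes while rRNA looks intact, so we could end up buying compounds that mimic RNA damage. If depletion is poor, change guides first.

3. Check the choice in our cells, since experience varies between labs. At 24 to 48 hours, divide an untargeted fluorescent reporter's signal with the targeting guide by its signal with the non-targeting guide, for each enzyme. A ratio reproducibly below one suggests collateral cleavage, but a normal ratio is not proof of specificity.

4. Sequence hfCas13d with both guides, and look for falling reporter or Cas13d transcripts. The non-targeting control leaves the enzyme inactive and cannot remove the artifact.

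5. Confirm the leading signature genes without Cas13 before ordering compounds, because hfCas13d can also cut bystanders when targets are extremely abundant.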